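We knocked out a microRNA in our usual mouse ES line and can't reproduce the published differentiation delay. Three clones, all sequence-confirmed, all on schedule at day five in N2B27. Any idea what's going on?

My best bet is that your timing or culture conditions hide the delay. With three clones agreeing, a clonal accident is unlikely. I would consider these in order:

1. Day five may be too late. Cells leave naive pluripotency within roughly the first two days in N2B27, and slow ones can catch up. Sample at 0, 24, 48 and 72 hours for Rex1, Klf4, Fgf5 and the paper's marker.
2. Your starting conditions may differ. Cells from 2i/LIF and serum/LIF differentiate on different schedules, so match the paper's medium for several passages, along with its plating density and coating.
3. Your line may depend less on this microRNA. Check its abundance and that of its seed family in the parent, and inhibit the family if relatives are plentiful. Check the line's history too, since strain background or a reporter knock-in could alter the response.
4. The edit may leave functional microRNA, as small indels sometimes do. Assay both mature arms, and delete the whole hairpin if they persist.

Start with the time course, using the day-zero RNA for the microRNA assays. At 48 hours, also replate equal numbers at clonal density in 2i/LIF and count alkaline phosphatase-positive colonies, a sensitive test of delayed exit.

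If that is negative, run the authors' knockout and parent beside yours, and ask whether restoring the microRNA rescues their delay.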